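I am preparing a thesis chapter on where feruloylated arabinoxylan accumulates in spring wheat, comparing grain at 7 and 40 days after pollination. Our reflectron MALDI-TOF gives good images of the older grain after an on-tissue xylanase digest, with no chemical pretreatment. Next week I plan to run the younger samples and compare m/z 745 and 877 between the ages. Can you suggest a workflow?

A straight repeat of your protocol would probably overstate ferulate at day 7 and could hide its later increase. Arabinoxylan at that age carries abundant acetate, giving large peaks at 743 and 875. Their M+2 isotopes sit unresolved on your much weaker targets.

The essential change is to mix acetylxylan esterase with your GH11 xylanase, ideally for both ages. Try a CE6 enzyme and confirm with a feruloylated standard that ferulate survives it, as it would not survive base.

After desalting into water, spray the mixture finely at 0.3 µL/mm², beginning with 5 U/mL xylanase. Allow three hours in a water-saturated chamber at 40 °C. Use spare day 7 sections to find an esterase dose that abolishes the 42 Da series, and run neighbouring sections without esterase for comparison. Add the same quantity of xyloglucan heptasaccharide standard everywhere, followed by DHB with equimolar dimethylaniline.

Success means losing 743 and 875 while keeping 745 and 877. You can then compare ages using feruloylated signal divided by nonferuloylated signal as a relative index.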